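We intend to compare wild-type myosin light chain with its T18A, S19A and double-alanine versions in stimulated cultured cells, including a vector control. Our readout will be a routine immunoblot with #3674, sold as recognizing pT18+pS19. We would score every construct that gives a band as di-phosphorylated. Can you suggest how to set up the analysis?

Base the score on migration through a Phos-tag gel, which separates phosphorylation states that routine gels merge. On blots from thrombin-treated porcine endothelial cells, #3674 recognizes S19A bearing just the T18 phosphate, and your cells could well behave alike.

Probe matching Phos-tag blots with #3674 and for total light chain, using the vector lane to identify endogenous bands. The lowest form has no phosphate, the next has one and the highest has two. Score a middle-position S19A signal that the double mutant lacks as pT18 alone, and reserve "di-phosphorylated" for the top band.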